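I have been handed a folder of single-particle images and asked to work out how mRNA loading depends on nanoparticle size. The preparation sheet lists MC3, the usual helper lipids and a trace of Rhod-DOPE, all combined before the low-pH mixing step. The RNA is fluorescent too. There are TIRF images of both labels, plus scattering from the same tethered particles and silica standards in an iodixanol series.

My first instinct is to call rhodamine a surface signal and expect RNA/rhodamine to double when radius doubles. But what was the dye doing during assembly? It is negative, like RNA, and MC3 was positive, so both probably ended up inside. I should expect volume scaling and a nearly constant ratio. Otherwise I would mistake that constancy for underfilled large particles.

I need radii that owe nothing to the dye, so I'll fit the bead-normalized scattering with a Rayleigh–Gans–Debye model, keeping good fits where scattering still rises with size. I'll correct for evanescent decay, set empty particles aside, and fit log intensity against log radius. With cargo slope a and dye slope b, doubling the radius multiplies the ratio by 2^(a−b). I expect both slopes near 3.

Log dye against log cargo gives me a second test, since uniform loading predicts 1 for volume and 2/3 for area. I'll also request a labelled PEG-lipid batch as a true area reporter. None of this proves the charge mechanism, so I'll describe it only as likely.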